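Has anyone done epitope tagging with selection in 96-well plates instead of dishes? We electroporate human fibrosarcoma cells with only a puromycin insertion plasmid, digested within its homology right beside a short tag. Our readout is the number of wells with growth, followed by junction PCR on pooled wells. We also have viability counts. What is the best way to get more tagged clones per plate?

Change where the cutting happens, because wells face the same delivery problem as dishes. Pre-cut donor can give around a third as many integrants in these cells, possibly with none targeted. Electroporate it as a circle with a few micrograms of messenger RNA encoding nuclear-localized I-SceI. Put the I-SceI site inside the homology, roughly 1 kb from the tag, since changes beside the break often disappear. This rests on limited evidence, so test both preparations at equal total DNA, compare yields per viable cell, and sequence the tag in candidates.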